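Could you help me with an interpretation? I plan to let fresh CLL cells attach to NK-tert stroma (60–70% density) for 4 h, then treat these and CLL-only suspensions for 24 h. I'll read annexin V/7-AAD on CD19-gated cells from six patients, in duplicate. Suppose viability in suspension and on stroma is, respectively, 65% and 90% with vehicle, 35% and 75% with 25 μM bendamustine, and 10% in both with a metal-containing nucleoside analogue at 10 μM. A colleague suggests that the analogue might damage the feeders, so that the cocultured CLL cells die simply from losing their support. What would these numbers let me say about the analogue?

Your suspension control shows what having no support costs over 24 h: viability is 65% instead of 90%. If the analogue merely disabled the feeders, cocultured cells should fall to roughly 65%, and suspension cells would be unaffected. Instead, both reach 10%, including in wells with no feeders to damage. Loss of support alone therefore cannot explain the killing.

Bendamustine shows that the coculture can protect against a drug. Relative to the matching vehicle, survival is about 54% in suspension and 83% on stroma. For the analogue, those figures are about 15% and 11%, so there is no rescue. Whether the feeders also suffer bears on selectivity and on how protection fails, but the CD19-gated result stands either way.

Provided the pattern holds across the six patients, you can say that the analogue kills CLL cells directly and, at 10 μM for 24 h, remains just as effective in a stromal coculture that substantially protects them from 25 μM bendamustine.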